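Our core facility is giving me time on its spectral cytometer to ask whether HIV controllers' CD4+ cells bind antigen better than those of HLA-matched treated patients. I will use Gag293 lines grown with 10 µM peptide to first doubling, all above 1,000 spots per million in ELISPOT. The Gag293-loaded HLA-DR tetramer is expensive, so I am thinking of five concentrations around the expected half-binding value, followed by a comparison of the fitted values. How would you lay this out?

Add more dilute tubes, which use very little reagent. Expect your groups to look alike in both half-binding concentration and tetramer-positive frequency. Controller lines differ by staining detectably at lower tetramer concentrations, and five points around the midpoint could stop short of that region.

1. Continue the serial dilution until every line reaches background before the final tube. Add steps if any remains positive.
2. Measure background with an irrelevant-peptide tetramer, keep the gates fixed, and make sure it is similar in the two groups.
3. For each line, record the lowest concentration staining at least twice background. Compare this between groups together with the half-binding value.
4. Subtract background and express each curve as a fraction of its own top staining. A larger signal stays above threshold longer, so the endpoint alone cannot establish stronger binding.

Then overlay the scaled curves from all donors. If controllers remain higher at the dilute end, present that finding with the half-binding values. If the groups merge, use half-binding for avidity and list staining magnitude separately.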